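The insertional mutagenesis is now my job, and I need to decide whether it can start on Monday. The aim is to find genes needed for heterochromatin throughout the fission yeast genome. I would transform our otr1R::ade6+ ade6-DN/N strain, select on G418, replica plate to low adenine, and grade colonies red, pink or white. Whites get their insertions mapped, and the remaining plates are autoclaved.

Three bins, with the middle one thrown away. That treats an intermediate appearance as an intermediate defect. But grading rules tend to be inherited from some other strain, and a change of background can move a total defect into a different bin without any change in the underlying biology.

The rule that white means full loss suits ade6-m210, where clr4∆ has barely any color. In ade6-DN/N, clr4∆ can be unmistakably pink. I could be autoclaving my best mutants and mapping insertions that affect chaperones, transcription or pigment production. Their extra paleness wouldn't mean that more heterochromatin had gone.

Monday had better be a control plate, particularly as the effect has no known mechanism and other groups' results are mixed. I'll put the parent and clr4∆ with our ade6 allele through the same replica plating and give them four days at 30 °C. The bin I keep will be whichever holds clr4∆, which I expect to be pink.

After restreaking, I'll measure tlh RNA by RT-qPCR, since RNAi mutants share that shade but keep tlh largely silent. Isolates with a strong rise go on to mapping and to H3K9me2 ChIP at dg and tlh.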